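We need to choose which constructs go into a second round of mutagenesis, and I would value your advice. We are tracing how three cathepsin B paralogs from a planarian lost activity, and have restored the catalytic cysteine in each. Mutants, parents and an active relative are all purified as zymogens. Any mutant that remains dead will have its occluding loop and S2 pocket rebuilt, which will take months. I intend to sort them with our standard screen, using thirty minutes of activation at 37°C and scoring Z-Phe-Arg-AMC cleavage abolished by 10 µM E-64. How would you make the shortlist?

Your shortlist depends on which mutants are really dead, and that screen could condemn a working one. A restored paralog can digest itself during a long activation, and can remain active in E-64. You might spend months rebuilding it and wrongly conclude that catalysis needed several reversions. Sort them by comparing each freshly activated mutant with its own parent.

1. Align each with active relatives. Loss of Glu245 can prevent Z-Arg-Arg-AMC cleavage, and changes at His110, His111 or Asp224 may weaken CA-074 binding, so those tests could mislead too.

2. Handle each pair identically. Include substrate blanks, unprocessed zymogen, a pepsin-only mock and the active relative.

3. Activate on immobilized pepsin at pH 4 and room temperature, sampling at 1, 2, 5, 10 and 30 minutes. Add 10 µM pepstatin A, pellet the beads and assay each sample immediately. Take most care here, because the peak may pass within minutes.

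4. Start with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT in 200 µL of citrate-phosphate buffer. Record thirty minutes at room temperature and take initial slopes. Vary pH and enzyme concentration.

5. Score a rescue when cleavage reproducibly rises with processing and concentration while parent and mock show only background. Confirm by protein digestion with pepstatin present, ideally with a second preparation. Check by gel that the parent was processed and survived. A similarly active parent points to contamination.

6. Separately, titrate E-64 and CA-074 from 0.01 to 100 µM, preincubating inhibitor and vehicle wells for fifteen minutes each. Divide the blank-subtracted inhibited slope by the blank-subtracted vehicle slope. Poor inhibition, like absent probe labeling, does not reverse step 5.

Rebuild only mutants that stay at background across times and pH values with sound controls. These conditions rest on narrow evidence, and your proteins may prove stable and fully sensitive. Your time courses and titrations will tell you.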